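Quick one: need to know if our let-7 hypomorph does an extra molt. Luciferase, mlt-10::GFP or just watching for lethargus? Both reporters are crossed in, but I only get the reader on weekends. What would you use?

I'd use mlt-10::GFP on plates and confirm with shed or trapped cuticle. You can start any day, and you see what happens to each animal. That matters because let-7 mutants often burst or bag before an extra molt, and either can confuse a luminescence trace.

- Single about 40 mutant and 20 wild-type L4s onto thinly seeded plates. Stage them by vulval shape, since the mutant may develop at a different rate.
- Use a temperature at which enough adults survive. For a temperature-sensitive allele such as n2853, try 15 and 20 °C in parallel, because most burst at 25 °C.
- Record the fourth molt and make sure its GFP fades. Then check every three to four hours through the day for two days, or three at 15 °C. Two cohorts staggered by 12 hours will cover the overnight gaps.
- Look for a fresh GFP pulse in animals that already have an adult vulva and embryos. Wild-type adults should stay dark.
- When one lights up, check hourly for stopped pumping, then use DIC to look for loose cuticle at the head and tail. Extra molts often stall, so don't expect a cleanly shed skin.

A new pulse shows that the molting program has restarted, while a second cuticle justifies calling it a molt. Report positives out of the animals that survived long enough to score, and list early deaths separately.

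Luciferase is better if you need durations or the plates give few positives. Load single early L4s on Friday evening with food and 100 µM luciferin, and read every ten minutes at 20 °C until Monday. Starting from eggs could use up the weekend before the extra molt. Look for a second trough followed by recovery, bearing in mind that hatching progeny add signal.

I wouldn't rely on lethargus alone, because sick or egg-bound adults also go quiet.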